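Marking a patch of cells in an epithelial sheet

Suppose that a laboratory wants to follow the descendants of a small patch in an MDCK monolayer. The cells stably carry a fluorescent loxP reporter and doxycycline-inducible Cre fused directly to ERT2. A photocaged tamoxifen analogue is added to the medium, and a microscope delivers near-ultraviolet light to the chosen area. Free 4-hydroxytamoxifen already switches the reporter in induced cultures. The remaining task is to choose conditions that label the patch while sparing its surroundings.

The light in this experiment acts on a small molecule. Once uncaged, the ligand binds ERT2, and the intact Cre fusion enters the nucleus.

Construct layout needs more thought when light must cut the protein free. Cre with PhoCl and ERT2 on each side can photoconvert yet fail to recombine in stable, inducible lines, possibly because both links must separate. Such systems are better built with full-length Cre, one PhoCl and two consecutive ERT2 domains. Here no protein link has to break, so the existing line is suitable and ordinary uncaging calibration applies.

1. Protect the caged compound from stray light during storage and handling. Find cells using long-wavelength illumination.
2. Titrate doxycycline, choosing a dose that gives good switching with free ligand and little without it.
3. Load induced cells with the caged compound, beginning with the supplier's recommended concentration and time. If the compound is retained in cells, rinse away the excess just before exposure.
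4. Illuminate separate patches for a range of durations at the compound's recommended wavelength. Record their positions and the power at the sample.
5. Replace the medium to limit the spread of released ligand, and return the cultures to darkness.
6. Run induced controls with no further treatment, light alone, caged compound alone and free ligand. These reveal baseline leak, effects of illumination, unintended uncaging and the attainable response, respectively.
7. Allow several days for reporter expression, then count labelled cells inside and outside each patch and inspect them for damage.

Choose the shortest exposure that marks enough healthy cells. A halo around the target suggests ligand diffusion, scattered light or cell movement, and time-lapse imaging helps to identify movement. Labelling throughout the compound-only control, beyond baseline leak, calls for a lower concentration or a fresh stock.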